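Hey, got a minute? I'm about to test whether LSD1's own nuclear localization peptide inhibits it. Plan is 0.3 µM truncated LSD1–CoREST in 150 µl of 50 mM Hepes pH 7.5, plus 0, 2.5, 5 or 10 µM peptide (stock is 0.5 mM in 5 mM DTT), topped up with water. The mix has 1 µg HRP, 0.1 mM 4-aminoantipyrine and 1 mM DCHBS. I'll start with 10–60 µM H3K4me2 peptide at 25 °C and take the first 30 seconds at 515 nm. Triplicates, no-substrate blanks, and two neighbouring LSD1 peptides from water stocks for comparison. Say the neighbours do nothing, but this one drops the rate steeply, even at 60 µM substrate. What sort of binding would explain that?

You wouldn't need any binding, because the DTT in that stock could explain the drop. Your peptide additions bring in 25, 50 and 100 µM DTT, while the neighbours bring none. At a few turnovers per minute, LSD1 makes only roughly 1 µM peroxide in 30 seconds, so the thiol is in large excess. It reduces the radicals HRP generates and suppresses colour formation. Extra H3 substrate won't overcome that, so it could pass for noncompetitive inhibition.

Run matched DTT without peptide, and check the colour from a few micromolar peroxide with and without your stock, omitting LSD1. Then repeat with DTT-free peptide, and fit a binding model only if inhibition survives.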